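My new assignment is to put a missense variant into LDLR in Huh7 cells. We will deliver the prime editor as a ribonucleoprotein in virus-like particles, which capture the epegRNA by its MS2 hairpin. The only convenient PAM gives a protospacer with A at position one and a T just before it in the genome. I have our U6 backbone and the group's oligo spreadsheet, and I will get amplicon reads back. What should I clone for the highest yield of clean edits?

The decision that matters here is the spacer's 5′ end. The usual U6 rule would give me 21 bases headed by a mismatched G, and in this delivery system that leaves some targets with only a third to a fifth of their editing. A native spacer does better at those sites even though it starts with A. Very few sites lie behind that estimate, and mine may differ.

So my default is the exact genomic 20-mer. I need to read the spreadsheet formula and the backbone junction, since either could add the G for me.

Beside it I will clone a 20-mer with the A changed to G. The evidence for that is slim, but it suggests similar performance. The 21-mer goes in as my comparator.

All three preps get the same production and concentration on the same days. Then I titrate equal volumes in replicate, extract DNA at 72 hours, and compare the fraction of aligned reads that are correct and indel-free before the curves plateau.

I will carry the stronger 20-mer forward. The 21-mer displaces it only with a lead larger than the replicate spread.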